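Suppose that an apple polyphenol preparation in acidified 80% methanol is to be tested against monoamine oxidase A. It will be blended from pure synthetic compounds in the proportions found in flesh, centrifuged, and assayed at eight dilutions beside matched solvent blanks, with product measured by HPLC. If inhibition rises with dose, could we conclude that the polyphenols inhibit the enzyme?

The whole effect of a mixture is being assigned to one class of compound. That overstates the class's contribution whenever something else in the sample is active and is missing from the blank. Extracts of real apple flesh present this difficulty: even after clarification, acidified methanol retains thaumatin-like protein, visible near 33 kDa on a gel, and the protein fraction inhibits this enzyme. Such extracts need separating before polyphenols get the credit.

The protein, however, has to come from fruit, and this preparation contains only synthetic compounds and solvent. The blanks account for the solvent. Run the dilutions as planned, fit the IC50, and report it as inhibition by this polyphenol blend.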